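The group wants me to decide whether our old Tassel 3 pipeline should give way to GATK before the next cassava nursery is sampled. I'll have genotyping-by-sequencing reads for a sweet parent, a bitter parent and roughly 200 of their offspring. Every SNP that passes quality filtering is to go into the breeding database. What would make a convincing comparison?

My first instinct is to score well-behaved segregating markers, but the callers are about equally good there. The database also takes sites that barely vary, and that is where Tassel 3 can produce around 30 times GATK 3.4's false SNPs in cassava. A genotype quality cutoff of 99 doesn't prevent it.

So I'll clear out unrelated plants, repeats and fixed non-reference sites, then keep sites about 80% called after quality filtering. Where heterozygotes make up less than 0.2 of calls, I'll infer no real variation and score every minor-allele carrier as an error. Between 0.2 and 0.8, I'll score minor-allele homozygotes, unless minor allele frequency exceeds 0.37, when I'll score homozygous parents instead. Beyond 0.8, I'll score homozygous offspring. This is Mendelian bookkeeping that hasn't been tried against an independent assay.

The quality scales differ, so I'll sweep cutoffs and compare where both programs make equally many calls in the middle two groups. If Tassel shows several times more SNPs in the lowest group, we move to GATK and recount.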